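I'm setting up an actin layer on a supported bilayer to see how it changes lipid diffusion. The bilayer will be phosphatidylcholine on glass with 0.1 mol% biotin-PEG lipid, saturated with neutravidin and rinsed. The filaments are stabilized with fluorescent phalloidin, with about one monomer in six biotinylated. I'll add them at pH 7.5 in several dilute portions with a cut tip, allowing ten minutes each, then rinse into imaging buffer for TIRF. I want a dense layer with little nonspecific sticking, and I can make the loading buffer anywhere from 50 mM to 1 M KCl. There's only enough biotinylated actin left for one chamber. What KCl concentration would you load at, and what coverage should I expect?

At 0.1 mol% biotin lipid and about 0.7 square nanometers per lipid, the upper leaflet offers roughly 1,400 biotins per square micron. Even if each neutravidin takes two, that leaves a mobile anchor about every 40 nm. The filaments carry a biotin about every 16 nm, so ordinary actin buffer, with 50 to 150 mM KCl, looks sufficient for attachment at many points.

If a carefully prepared chamber came out nearly bare, my first suspect would be electrostatic repulsion. Actin is strongly negative at pH 7.5, neutravidin is mildly negative, and the bilayer does not completely mask the glass. Filaments might then hover without binding and leave in the rinse, which would argue for loading near 1 M.

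However, the screening length is already about 1.4 nm at 50 mM and 0.8 nm at 150 mM. Neutravidin on a PEG tether reaches several nanometers above an almost neutral membrane, and once one biotin catches, its neighbors get repeated chances. I think repulsion justifies the upper end of the ordinary range, but I doubt it remains a serious barrier there. Phalloidin would probably preserve filaments in molar salt, though I see little to gain from it.

Saturating and rinsing should leave free binding sites on the surface and little dissolved neutravidin to bundle the actin. Intact phosphatidylcholine should resist nonspecific sticking. The remaining limitation is the slow diffusion of long filaments to the surface, which repeated additions should largely overcome because capture is effectively irreversible.

I would load at 150 mM KCl. My one precaution would be to watch by TIRF after each portion and delay the final rinse until the attached layer stops growing. I expect a dense, fairly even mesh of overlapping filaments with mostly submicron gaps, in places too fine to resolve. Because each filament is only about 8 nm wide, that could look nearly continuous while physically covering just a few percent to a tenth of the membrane. I am fairly confident of getting the mesh, but the area fraction is a rough estimate that depends on how much actin remains.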